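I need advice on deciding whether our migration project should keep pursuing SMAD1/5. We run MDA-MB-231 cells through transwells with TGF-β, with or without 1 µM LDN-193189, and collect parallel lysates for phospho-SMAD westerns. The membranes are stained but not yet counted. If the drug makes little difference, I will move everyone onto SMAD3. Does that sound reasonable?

A negative result would not rule out SMAD1/5. That dose suffices against BMP, but TGF-β still produces some phospho-SMAD1/5, which might sustain migration. A tentative explanation is that blocked ACVR1 keeps recruiting SMAD1/5 for TGFBR1.

Repeat the assay with 0.125–0.25 µM SB-431542 on top of your LDN-193189, alongside each drug separately. First find the lowest addition that erases the induced phospho-SMAD1/5 band at its peak while leaving phospho-SMAD2 almost unchanged. Base your decision on that treatment, ideally backed by deleting both SMAD1 and SMAD5.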